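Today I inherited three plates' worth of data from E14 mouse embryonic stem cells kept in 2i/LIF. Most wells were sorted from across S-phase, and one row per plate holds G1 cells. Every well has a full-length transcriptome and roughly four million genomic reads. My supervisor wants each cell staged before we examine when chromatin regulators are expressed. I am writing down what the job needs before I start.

If I score the S-phase wells with Seurat's defaults, G1 will probably be the majority label. My instinct says a quarter, but that assumes scores centered on zero. Control genes are only roughly matched, so both scores can be negative in most cells, which is all a G1 call requires. I must not blame the sort or drop those wells. Any S calls should lie below roughly 40% replication, and G2/M calls above roughly 70%.

The staging should therefore come from my genomic reads. I'll correct 80 kb bin counts against the G1 rows and call replication with a two-state hidden Markov model, omitting X, abnormal chromosomes and blacklisted regions. Each cell's score is its percentage of replicated bins, and I'll retain 10–90%.

Markers from another line may not carry over, so I'll find ours by fitting generalized additive models of log expression on that score. I'll require a false discovery rate under 0.01 and at least 1 TPM in a fifth of cells or more. Evidence across lines is thin, so I'll check that their diffusion map tracks replication and that Plk1 climbs in independent E14 data.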